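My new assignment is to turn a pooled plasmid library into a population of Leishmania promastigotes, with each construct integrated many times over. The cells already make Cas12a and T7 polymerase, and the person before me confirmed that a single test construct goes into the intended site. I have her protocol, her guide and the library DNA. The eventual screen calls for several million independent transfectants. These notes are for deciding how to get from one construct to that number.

The usual move would be to repeat her Tb-BSF transfection and trust Cas12a, but at 5–10 million cells per pulse I'd get only a few thousand transfectants each time. Longer homology arms are unlikely to rescue that once the site is cut.

What I need is cutting together with the Lonza Basic Parasite Nucleofector kit, which is about twenty times as efficient as our buffer, and a much fuller cuvette. At around 1%, 10⁸ cells should give me a million transfectants. My cuvette count is therefore variants × coverage ÷ 10⁶, and I'll buy double.

For each, I'll suspend 10⁸ washed cells in 100 µL of kit reagent. I'll add 10 µg of linearized donor and 10 µg of 18S crRNA template, heat-sterilized together in 20 µL of water. Then comes one X-001 pulse on the Nucleofector 2b, recovery in 20–50 mL, and selection six hours later.

I shouldn't substitute our own cuvettes, since nobody has shown me whether reagent, cuvette or volume matters most. The estimate is also from just one laboratory using L. mexicana, so I'll measure ours by limiting dilution before committing the library.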